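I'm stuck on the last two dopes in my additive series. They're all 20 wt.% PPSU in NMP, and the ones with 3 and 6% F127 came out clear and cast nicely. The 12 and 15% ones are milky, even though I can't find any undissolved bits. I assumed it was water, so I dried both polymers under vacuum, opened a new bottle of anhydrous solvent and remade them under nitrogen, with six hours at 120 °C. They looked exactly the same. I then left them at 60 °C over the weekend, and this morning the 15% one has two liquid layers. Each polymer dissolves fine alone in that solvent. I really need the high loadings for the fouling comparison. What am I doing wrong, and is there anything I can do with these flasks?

Your technique is fine, and chilling will probably rescue both flasks. Two polymers can each dissolve alone yet separate when together, and at 20% PPSU the room temperature limit is roughly 10% F127. This mixture demixes on heating, so holding it at 60 °C works against you. Cold homogenises it, and it then separates slowly enough at room temperature to cast.

1. Finish any heated degassing, cool to room temperature and gently remix the layers. Don't cast either layer alone, as its composition is unknown.
2. Chill the sealed flasks to about −16 °C, even if they gel. The time needed is uncertain, so try overnight.
3. Let them return to 20 to 25 °C without heating, still sealed against condensation.
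4. Check they are clear and flow without lumps. If haze remains, chill for longer.
5. Cast promptly with room temperature glass and blade. The dope is metastable, so don't warm it, and watch a spare sample for clouding to learn your working time.

Polymer grade may shift this behaviour. If neither clears, use the flasks as stock. Homogenise them and dilute with 20% PPSU in NMP. Equal masses give 6 and 7.5% F127, and small trials at 8, 9 and 10% will locate your limit.

Other routes to higher loadings are to try about 14% PPSU, remaking the whole series to match, or adsorb F127 from water onto finished membranes as a separate comparison. You may not need 15% anyway, since extra F127 often washes out and surface coverage levels off. Check contact angle and ATR-FTIR after washing, because retained F127 is what matters for fouling.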